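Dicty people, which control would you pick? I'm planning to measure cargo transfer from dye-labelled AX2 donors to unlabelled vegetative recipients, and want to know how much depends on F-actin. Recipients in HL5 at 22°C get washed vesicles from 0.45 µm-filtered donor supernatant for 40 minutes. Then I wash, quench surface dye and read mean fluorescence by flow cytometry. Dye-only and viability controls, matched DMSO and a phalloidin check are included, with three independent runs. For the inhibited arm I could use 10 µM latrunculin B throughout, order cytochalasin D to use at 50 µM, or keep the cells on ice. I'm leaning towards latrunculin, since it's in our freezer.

The cytometer will register fluorescence that stays with each recipient after washing and quenching. You want that to mean internalised donor material, and you want its fall in the inhibited arm to mean dependence on F-actin. For the first step, the signal must come from vesicles and lie inside the cell. Filtration at 0.45 µm excludes whole donor amoebae, washing and the dye-only control address free dye, and the quench deals with vesicles stuck to the surface. This supports uptake of labelled cargo, although it does not distinguish endosomes from cytosol.

The second step requires that the treatment really disrupts actin in these cells without simply killing them. Latrunculin B sequesters actin monomers, and 10 µM is a reasonable working concentration for Dictyostelium. Its tendency to lose activity in serum is of little concern over 40 minutes in serum-free HL5, and keeping it present throughout prevents the rapid recovery that follows washout. A freezer stock could have deteriorated, but your phalloidin check would expose that. The viability and matched DMSO controls cover toxicity and solvent effects. Treated cells will round up and largely stop macropinocytosis, but that is part of the actin dependence you are asking about.

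Neither alternative makes the inference stronger. Cytochalasin D tends to be less reliable in Dictyostelium than in mammalian cells, so you would wait for a reagent whose failure to block uptake could be hard to interpret. Ice suppresses membrane traffic and metabolism generally and changes membrane fluidity, so a fall in signal there could not be assigned to actin. With latrunculin, the drug's effect on its target is observed directly in your own experiment, and three independent runs will show how reproducible the reduction is.

Use the 10 µM latrunculin B from your freezer and run the experiment as you have designed it.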